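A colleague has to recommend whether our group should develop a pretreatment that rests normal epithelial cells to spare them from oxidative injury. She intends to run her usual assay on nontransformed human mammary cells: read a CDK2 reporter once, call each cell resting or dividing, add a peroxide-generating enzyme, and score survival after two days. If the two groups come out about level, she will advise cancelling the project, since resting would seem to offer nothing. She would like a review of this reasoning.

A tie would not justify cancellation. Oxidative stress rapidly pushes many dividing cells of this kind into quiescence, so she would partly be comparing resting cells with other resting cells. The newcomers may gain protection and raise the survival of her "dividing" group.

She should record CDK2 activity and a histone marker every 12 minutes, for a day before exposure and both days of it. She can then draw separate survival curves for lineages that were resting already, those that switch, and those that keep cycling. In such cells, the last class survives worst. Because cells that die before they can switch are counted there, she should repeat the comparison among lineages alive at a fixed hour, classified at that hour. Switching earns no credit if its advantage disappears.

She should also run wild-type and p21-knockout cells with oxidant and vehicle. Knockouts lack spontaneous quiescence and survive stress substantially worse, which supports protection, although p21 could also act through apoptosis.

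My recommendation is to defer the decision, run this version, and advance the pretreatment to a pilot if both comparisons favor quiescence.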